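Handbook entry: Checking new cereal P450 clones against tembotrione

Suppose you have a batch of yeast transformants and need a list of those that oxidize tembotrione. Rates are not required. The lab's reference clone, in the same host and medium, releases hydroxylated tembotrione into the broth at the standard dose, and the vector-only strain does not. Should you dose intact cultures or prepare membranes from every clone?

The reference clone already yields product from tembotrione itself in intact cultures. A second format is needed when the first is unvalidated for the substrate, since cultures can miss real activity, as happens with nicosulfuron. Here that validation is in hand, so use cultures.

1. Induce the new clones alongside the reference and vector-only strains. These controls show that the day's run works and reveal any background.
2. Keep the established medium and dose, because changing either may alter what the assay detects.
3. Incubate with tembotrione. A workable recipe is 25 µM in 1 mL for 24 hours at 30 °C, and living cells supply their own NADPH.
4. Spin down the cells and examine the broth by LC–MS. The reference product tells you which mass and retention time to look for.
5. Record turnover without converting peak areas to specific activities, which require microsomes.
6. If both controls behave, list the clones that give product and enter the rest as below the detection limit. Skip the membrane preparations, since this question does not need them.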